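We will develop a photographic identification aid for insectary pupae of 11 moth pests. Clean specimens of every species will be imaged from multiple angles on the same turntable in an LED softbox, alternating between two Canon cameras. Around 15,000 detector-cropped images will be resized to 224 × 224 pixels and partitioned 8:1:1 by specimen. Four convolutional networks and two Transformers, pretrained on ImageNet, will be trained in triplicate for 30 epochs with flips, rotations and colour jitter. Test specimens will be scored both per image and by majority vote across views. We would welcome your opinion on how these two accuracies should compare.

Partitioning by specimen keeps all views of a pupa in one set, so both accuracies measure performance on new individuals. Could the networks be recognising the imaging conditions instead? That would require backgrounds or camera signatures to track species. Here every species shares the turntable, lighting and both cameras, the specimens are clean, and cropping removes most of the background. Such shortcuts have little to offer, so the scores can reasonably be attributed to the pupae's appearance.

Individual images will sometimes fail because the angle hides useful features, such as the cremaster or spiracles. Voting corrects these errors whenever most views of that specimen are classified correctly. It cannot rescue a pupa that resembles another species from every angle, and because views are correlated, the gain will be smaller than independent votes would give.

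Majority-vote accuracy should therefore match or exceed per-image accuracy, probably by a few percentage points, with the largest gains for weaker models and little difference for those already near 100%.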